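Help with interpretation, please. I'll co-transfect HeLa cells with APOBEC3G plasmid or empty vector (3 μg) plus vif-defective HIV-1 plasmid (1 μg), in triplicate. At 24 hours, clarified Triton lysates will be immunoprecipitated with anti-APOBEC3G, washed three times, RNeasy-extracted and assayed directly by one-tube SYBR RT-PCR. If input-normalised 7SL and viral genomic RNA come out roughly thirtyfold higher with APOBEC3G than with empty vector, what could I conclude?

Let's draw the two tubes side by side. Both get the same viral plasmid, total DNA, antibody, beads and washes. HeLa cells have little endogenous APOBEC3G, so the empty-vector tube is a fair measure of what sticks without it.

Now we add DNA to the picture. There is no DNase step, RNeasy does not remove all DNA, and viral primers can amplify the plasmid. But DNA sticking to beads should appear in both tubes, which pulls the ratio towards one. To manufacture thirtyfold enrichment, DNA would have to come down specifically with APOBEC3G and outweigh the RNA. APOBEC3G binds single-stranded nucleic acids much better than duplex plasmid, clarification removes most chromatin, and the washes and column reduce DNA further. Also, 7SL is an abundant RNA that the plasmids do not encode. DNA is therefore an unlikely explanation, and no-RT wells would readily confirm that.

Next we check whether the denominators cancel. Plasmid could inflate the viral input signal, and APOBEC3G could shift viral expression somewhat. But both arms received the same amount of viral plasmid, and we would need an enormous imbalance to explain thirtyfold. That would be obvious as a difference approaching five cycles between inputs. A modest imbalance changes the exact figure without changing its meaning.

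Finally, we have measured association in a gently lysed extract without crosslinking. Other proteins could bridge the interaction, and some complexes could form after lysis. That limits the wording, but it does not make the enrichment spurious.

So we can conclude that 7SL and HIV-1 genomic RNA co-immunoprecipitate with APOBEC3G well above background, consistent with both being in APOBEC3G-containing ribonucleoprotein complexes. Claims of direct contact, preference over other RNAs or packaging into virions would need crosslinking, comparison transcripts or virion measurements, respectively.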